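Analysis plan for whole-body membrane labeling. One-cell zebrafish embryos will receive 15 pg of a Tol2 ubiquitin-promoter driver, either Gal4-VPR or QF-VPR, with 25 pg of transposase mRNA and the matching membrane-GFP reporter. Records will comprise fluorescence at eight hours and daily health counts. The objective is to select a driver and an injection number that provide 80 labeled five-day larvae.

These counts arise as Tol2 integration sustains driver expression, allowing toxicity to emerge after reporters turn on. Gal4-VPR is expected to kill nearly all embryos at this dose and QF-VPR to spare most, implicating Gal4's DNA-binding domain. QF-VPR is therefore the default. Because independent confirmation is limited, we will verify the choice using healthy, labeled day-five larvae as a fraction of all embryos injected. The injection number will be 80 divided by that fraction, plus a margin. A fraction near zero will trigger a change of driver or promoter instead of further injections.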